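One thick blood vessel in a fluorescent skin image can emerge from tracing software as a whole mesh. The software learned from chick membrane and eye photographs, and possibly misreads the unfamiliar width and texture. Branch counts soar while total length looks right. Any predictor can impose its original examples on new material, and independently checked cases reveal whether it has.

**Exercise**

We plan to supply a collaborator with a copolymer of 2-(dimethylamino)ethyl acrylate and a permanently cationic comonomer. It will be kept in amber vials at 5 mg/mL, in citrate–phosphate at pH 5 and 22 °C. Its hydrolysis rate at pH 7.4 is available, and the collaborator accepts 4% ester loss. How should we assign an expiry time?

**Solution**

Reaching pH 5 from the available rate requires a rule developed on other substances, and such rules carry their source's behaviour with them. Here the tenfold slowdown per pH unit is the trained software, simple esters are its training images, and an amine-rich chain is the unfamiliar specimen. We should suspect that it would give too late an expiry.

With a neutral comonomer, these side chains hydrolyse only about 6.5 times more slowly at pH 5 than at 7.4 initially, and 22 times more slowly later, where the rule promises 250. A fast phase precedes a slow one. A charged comonomer may alter both, so measure them.

Follow the released fraction x by proton NMR in the storage buffer, sampling immediately, several times on day one, and daily for a week. Fit two slopes to −ln(1 − x). The budget is 0.041, less any starting hydrolysis. Spend it at the first slope until the breakpoint and at the second thereafter, using upper confidence bounds, and confirm the expiry with a separate batch.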